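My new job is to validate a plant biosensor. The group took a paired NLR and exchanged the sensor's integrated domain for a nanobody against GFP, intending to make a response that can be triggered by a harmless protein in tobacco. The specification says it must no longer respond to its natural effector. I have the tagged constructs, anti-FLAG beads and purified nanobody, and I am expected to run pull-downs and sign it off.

A pull-down reports association with the entire bait, including contacts bridged by other proteins. Everything around our nanobody is inherited from the natural receptor, so the natural effector might still be recovered from a perfectly good biosensor. Requiring an empty lane could make me reject it wrongly.

Before starting, I need one more construct, with the sequences on either side of the nanobody joined directly. I will run it, the natural receptor and the biosensor against both GFP and the effector, adjusting Agrobacterium densities after a pilot input blot. Dilution alone will not tell me where a band comes from. Separately, I will check whether the purified nanobody forms a complex with either protein by gel filtration.

My acceptance criterion will be function: with the helper present, GFP must cause cell death and the effector must not. Patches without trigger or without helper must stay healthy. An effector band is acceptable under those conditions, and its persistence without the nanobody would place the contact elsewhere. Evidence for this behaviour comes from rice receptors and is sparse, so I am testing a possibility.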